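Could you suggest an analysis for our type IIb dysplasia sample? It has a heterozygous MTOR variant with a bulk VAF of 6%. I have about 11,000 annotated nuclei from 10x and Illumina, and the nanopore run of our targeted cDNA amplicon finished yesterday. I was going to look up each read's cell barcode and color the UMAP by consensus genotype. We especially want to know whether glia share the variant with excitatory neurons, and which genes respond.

Make two versions of that UMAP, because barcode lookup plus consensus can scatter false mutants across the very glia you are asking about.

Start by extracting every MTOR barcode and UMI combination for your retained nuclei from the Illumina BAM. Your strict version admits only long reads matching one of these combinations. Your permissive version needs just the barcode. For each, collapse reads into quality-weighted UMI consensuses, then combine those per nucleus, preferably with a Bayesian genotyper.

Roughly 6% to 12% of genotyped nuclei should come out mutant. If you see severalfold more, raise the read and UMI support thresholds and rerun. No universal cutoffs have been established.

Answer the glial question entirely from the strict version, leaving thinly covered types open. Should mutant microglia persist there, genotype DNA, preferably from individual nuclei, before discarding them. The field is divided on whether they can be carriers.

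For responding genes, use the larger permissive version, restricted to the carrier types you just established. Verify effect directions against strict calls, and remember that reference-only nuclei include mutants whose variant transcript went unsampled.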